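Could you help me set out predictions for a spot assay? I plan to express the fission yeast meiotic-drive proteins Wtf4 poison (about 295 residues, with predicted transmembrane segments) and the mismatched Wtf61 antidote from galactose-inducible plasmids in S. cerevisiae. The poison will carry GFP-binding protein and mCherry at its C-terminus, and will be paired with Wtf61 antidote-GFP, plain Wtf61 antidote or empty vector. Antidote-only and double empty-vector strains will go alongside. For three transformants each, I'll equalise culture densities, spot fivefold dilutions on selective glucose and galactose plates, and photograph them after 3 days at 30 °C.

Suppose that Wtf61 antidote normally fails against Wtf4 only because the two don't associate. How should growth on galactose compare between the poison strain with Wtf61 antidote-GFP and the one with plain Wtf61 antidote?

A Wtf antidote protects by assembling with its poison and routing it towards the vacuole. Plain Wtf61 antidote cannot associate with Wtf4 and offers nothing for GFP-binding protein to grip, so the poison should remain toxic. Adding GFP to the antidote supplies a tight link between them. If association is the only thing missing, as you suppose, that link should restore protection.

Could the bulky tags decide the outcome instead? GFP-binding protein and mCherry add roughly 40 kDa, more than the poison itself. However, both strains carry the same poison fusion, so any weakening would be shared, and an inactive poison would be obvious from healthy growth of the poison plus empty-vector strain. To erase the rescue, the tags would have to block antidote function or disposal of the complex. That seems unlikely, since Wtf proteins generally tolerate C-terminal fluorescent fusions, the antidote's sorting signals lie in its N-terminal region, and the cargo it normally handles is already a large protein assembly. The tags therefore give little reason to change the prediction.

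On glucose, where expression is repressed, all strains should grow similarly. On galactose, the double empty-vector and antidote-only strains should grow well down the dilution series, while poison plus empty vector should grow poorly or only in the densest spots. Each additional spot of comparable growth represents roughly a fivefold improvement, although the exact gap will depend on expression levels, and rescue need not be complete.

On galactose, then, the poison strain with Wtf61 antidote-GFP should grow clearly better and at higher dilutions than the one with plain Wtf61 antidote, which should look much like poison plus empty vector.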